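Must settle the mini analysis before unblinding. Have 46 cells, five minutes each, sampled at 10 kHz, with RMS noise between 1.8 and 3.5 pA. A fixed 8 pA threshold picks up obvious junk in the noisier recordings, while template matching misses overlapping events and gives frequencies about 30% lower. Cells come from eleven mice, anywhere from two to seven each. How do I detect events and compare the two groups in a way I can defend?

I'll use one deconvolution-based detector with a common amplitude cutoff, then compare groups with a model that accounts for mouse. Deconvolution handles overlaps better than template matching, and the junk is expected because 8 pA is only 2.3 times my worst RMS noise.

1. I'll fix exclusions first, for example series resistance above 25 MΩ or changing by more than 20%. Every cell gets the same 1 to 2 kHz low-pass filter and analysis duration.

2. I'll build the template from clean events pooled across cells and start detection at four standard deviations of the deconvolved noise. Since that threshold varies by cell, I'll add a common 12 pA floor, about 3.5 times the worst RMS.

3. To validate it, I'll insert simulated events, including overlaps, into quiet and noisy recordings, and estimate false positives from inverted traces. Reasonable targets are 90% recovery above the floor and under 5% false detections. If noisy cells fail, I'll raise the floor or set a noise limit now. If deconvolution does no better, template matching is defensible with its miss rate reported.

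4. Each cell contributes a frequency and a median amplitude. I'll fit the log of each with group as a fixed effect and mouse as a random intercept, using Kenward-Roger degrees of freedom and Holm correction for the two outcomes. Assuming group was assigned by animal, my independent sample is eleven, so a Welch test on mouse means is the cross-check and fallback. A Kolmogorov-Smirnov test on pooled events would greatly overstate significance.

5. My sensitivity checks will be floors of 10 and 15 pA and dropping cells above 3 pA RMS. After unblinding, I'll also compare noise between groups, remembering that smaller events slipping under the floor can masquerade as lower frequency.

Before breaking the code, I'll save a dated copy of the plan, script and event tables. The report will show cells grouped by mouse, with effect sizes and 95% confidence intervals.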